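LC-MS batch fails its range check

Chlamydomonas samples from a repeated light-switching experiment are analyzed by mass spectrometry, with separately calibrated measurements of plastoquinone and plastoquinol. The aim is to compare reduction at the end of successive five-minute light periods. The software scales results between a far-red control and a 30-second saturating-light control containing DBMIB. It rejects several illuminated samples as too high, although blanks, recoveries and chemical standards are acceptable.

Remove the rule that rejects samples above the bright control. Whatever the detector, that control captures only rapidly accessible plastoquinone, even with DBMIB. It may reach half the total, while five minutes of moderate light can reach roughly two-thirds.

Report F = plastoquinol/(plastoquinone + plastoquinol) first. Use the far-red and bright controls as F_ox and F_red in 100 × (F − F_ox)/(F_red − F_ox), and allow this index to pass 100%. Stores probably join in through exchange, although direct evidence is lacking. Track total plastoquinone per cell across the periods to check for synthesis.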